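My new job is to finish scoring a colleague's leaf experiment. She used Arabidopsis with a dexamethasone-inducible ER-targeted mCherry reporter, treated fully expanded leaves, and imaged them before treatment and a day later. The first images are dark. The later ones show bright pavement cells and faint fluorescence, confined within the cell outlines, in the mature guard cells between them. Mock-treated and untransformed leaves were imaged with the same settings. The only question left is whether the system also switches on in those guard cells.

The first thing anyone would try is comparing guard cell fluorescence with the controls and calling a clear excess induction. Faint cells surrounded by bright ones do give me pause. Part of this reporter's output can miss the ER, and the resulting free mCherry can spread into adjoining cells. It lights their nuclei and cytoplasm, unlike the ER pattern at the source, and can pass for weak expression.

That requires open plasmodesmata, though, and mature guard cells are symplastically isolated. These leaves were already expanded and still dark before treatment, so the protein was not left over from an earlier, connected stage. The pavement cells cannot be supplying it.

The simple comparison stands, then. I will draw regions inside the guard cells, avoiding chloroplasts and the autofluorescent pore lips, and subtract the untransformed background. I will average by leaf and compare treated with mock-treated plants. If the treated guard cells are consistently brighter, I will record that the system is induced in them, with a weaker reporter signal than in pavement cells.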